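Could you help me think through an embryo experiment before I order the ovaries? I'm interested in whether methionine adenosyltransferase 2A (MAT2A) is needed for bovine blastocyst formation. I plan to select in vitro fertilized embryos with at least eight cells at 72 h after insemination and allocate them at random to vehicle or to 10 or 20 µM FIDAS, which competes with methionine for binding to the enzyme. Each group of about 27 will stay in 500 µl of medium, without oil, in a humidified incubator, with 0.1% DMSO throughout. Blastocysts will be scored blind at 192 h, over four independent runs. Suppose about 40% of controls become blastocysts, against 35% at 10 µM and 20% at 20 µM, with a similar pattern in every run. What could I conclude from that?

My first thought is whether the embryos will receive the intended dose. FIDAS is lipophilic, so an oil overlay could draw it out of the medium, but you have none. Evaporation from 500 µl in a humidified incubator should be modest and shared by all groups, as is the DMSO, so I can't see either halving development in one group.

I take longer over whether five days of exposure could harm embryos through something other than MAT2A. To overturn the reading, that would have to explain most of the loss at 20 µM. The near-normal yield at 10 µM argues against gross toxicity, though not against a second target with a similar threshold. On the other hand, a competitive inhibitor must overcome the embryo's methionine, so needing 20 µM is unsurprising. Your treatment also spans genome activation, compaction and lineage formation, when demand for S-adenosylmethionine is substantial. I therefore think MAT2A inhibition is the likelier explanation, although blastocyst counts alone can't establish it.

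With about 108 embryos per group, I would conclude that 20 µM FIDAS reproducibly halves blastocyst formation from the eight-cell stage, while 10 µM has no clear effect, since the difference is only about five embryos. That supports a role for MAT2A activity in blastocyst formation, without showing an absolute requirement. I'd order the ovaries. To strengthen the attribution, I'd add 20 µM FIDAS with extra methionine, alongside extra methionine alone, expecting at least partial rescue if the effect is on target.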